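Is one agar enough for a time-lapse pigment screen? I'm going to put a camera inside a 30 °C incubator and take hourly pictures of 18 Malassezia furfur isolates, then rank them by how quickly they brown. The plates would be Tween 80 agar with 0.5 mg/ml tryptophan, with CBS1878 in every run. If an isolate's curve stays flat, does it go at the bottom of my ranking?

No, leave it unclassified. CBS14141 looks weak on that agar yet browns on peptone-free modified Dixon, whereas CBS1878 browns on both. Neither your control nor frequent photographs will expose a producer that the medium hides.

Film on peptone-free modified Dixon instead (per litre, 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar). Give each isolate 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, and record through day 8. Build your ranking from darkening relative to each isolate's tryptophan-free plate.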